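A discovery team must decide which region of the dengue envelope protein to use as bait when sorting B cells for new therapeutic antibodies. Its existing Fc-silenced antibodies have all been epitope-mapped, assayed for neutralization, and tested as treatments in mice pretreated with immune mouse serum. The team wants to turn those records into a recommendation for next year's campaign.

Averaging survival by epitope is customary, but it credits the epitope with an outcome that also depends on the serum. Serum antibodies coat the virus, and treatment apparently must compete with them. Those competitors differ between species, so an epitope that loses against mouse serum may win against human serum.

It follows that the predictor should include the competitor, which neutralization omits:

R = percent of K562 cells infected with human serum plus candidate ÷ percent with that serum alone.

Evidence linking low R to protection is sparse, so test those same human sera in mice before abandoning any epitope.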